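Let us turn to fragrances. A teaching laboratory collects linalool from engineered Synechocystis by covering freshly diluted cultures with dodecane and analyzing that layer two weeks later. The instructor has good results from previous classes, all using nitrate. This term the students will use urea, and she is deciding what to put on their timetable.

She should schedule a tolerance check first, because a solvent that is gentle on nitrate can inhibit sparse cells on urea. Stalling them early can sacrifice more product than prompt trapping preserves. Have the students compare dodecane on day zero, dodecane at 72 hours and no dodecane, in triplicate on each medium. If day-zero cultures lag behind their solvent-free partners, let the cells grow those three days first, and confirm the choice by total linalool recovered per liter of culture. The evidence comes from a single strain of another genus, so her class must measure the benefit.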